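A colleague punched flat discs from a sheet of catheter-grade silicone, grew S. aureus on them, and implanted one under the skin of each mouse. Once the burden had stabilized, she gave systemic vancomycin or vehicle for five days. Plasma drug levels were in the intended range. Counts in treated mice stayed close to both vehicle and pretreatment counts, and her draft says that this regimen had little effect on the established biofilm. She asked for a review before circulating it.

Her reading is sound. A disappointing result from a subcutaneous implant deserves a second look when the implant is a narrow tube. With no flow, its interior becomes sealed by tissue and inflammatory cells, and bacteria there may survive simply because little antibiotic arrives. Tubing for treatment experiments should therefore be opened along its length before colonization and laid with the channel against the underlying tissue.

She used flat discs, however. Their colonized faces already lay against tissue, with no enclosed space to become blocked. Cutting them or turning them over would expose nothing new, so there is no reason to repeat the work with a different shape.

She should finish the standard analysis, subtracting mean log10 CFU in treated mice from the vehicle mean and giving a confidence interval to show how large an effect remains plausible. The pretreatment counts belong on the same plot, since they address net killing. After the usual independent repeat, she can report little activity for this regimen, strain and model. The counts alone do not identify why the bacteria survived.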